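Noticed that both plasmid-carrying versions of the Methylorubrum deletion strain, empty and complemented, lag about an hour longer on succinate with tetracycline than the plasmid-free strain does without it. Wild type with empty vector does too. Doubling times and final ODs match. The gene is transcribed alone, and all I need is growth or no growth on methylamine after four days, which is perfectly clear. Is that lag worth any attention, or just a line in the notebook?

Just a line in the notebook. The lag appears in every strain carrying the plasmid and growing with tetracycline, including wild type, so it follows the vector and antibiotic rather than your deletion or the restored gene. Cells commonly take a little while to adjust to tetracycline even when resistant. With matching doubling times and final ODs, an hour will not affect a clear result scored at four days.

The comparison that matters is the deletion strain with empty vector against the complemented strain, with wild type plus empty vector as the positive control. All three share the lag, so it is already controlled for, and there is no need to separate plasmid burden from the effect of the drug.

You could record it as: "All plasmid-carrying strains, including wild type with empty vector, lagged about 1 h longer on succinate with tetracycline than the plasmid-free strain without it; doubling times and final ODs were unchanged."

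Keep the succinate data, since they show that the strains failing on methylamine are otherwise healthy, and go ahead with the methylamine result as it stands.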